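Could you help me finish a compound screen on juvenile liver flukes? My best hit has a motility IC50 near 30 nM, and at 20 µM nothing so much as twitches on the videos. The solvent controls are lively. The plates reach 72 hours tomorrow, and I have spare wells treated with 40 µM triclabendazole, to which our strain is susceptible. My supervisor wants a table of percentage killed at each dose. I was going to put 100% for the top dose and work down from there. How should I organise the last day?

Keep the parasites after filming, because your table needs a viability test. Juveniles can remain completely still yet alive for days, even at about a thousand times the motility IC50. Neither your hit's potency nor those still videos tells you how many died.

1. Take the final movement reading against tomorrow's solvent controls.
2. Immediately wash the same flukes three times in phosphate-buffered saline at 37°C.
3. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Incubate in the dark for 20 minutes at 37°C, then image both channels.
4. Confirm that the solvent controls are green and the triclabendazole wells are red.
5. Score green-only flukes as viable and red-only flukes as dead, listing ambiguous ones separately.
6. Calculate viability as 100 × viable / examined, and give counts and replicates for each dose.

Put motility inhibition in its own column, and call the hit flukicidal only if staining confirms death. Describe still, green flukes as immobilised but viable at 72 hours. If you cannot stain, enter survival as "not determined".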